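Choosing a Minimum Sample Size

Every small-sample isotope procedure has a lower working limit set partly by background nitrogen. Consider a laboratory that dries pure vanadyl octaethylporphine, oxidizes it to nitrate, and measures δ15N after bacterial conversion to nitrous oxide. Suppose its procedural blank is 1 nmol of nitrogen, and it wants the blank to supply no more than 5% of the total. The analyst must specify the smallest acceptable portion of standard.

The limit depends on conversion. For blank B, permitted blank fraction f and yield Y, the minimum amount of pigment is B(1 − f)/(4fY).

The consequential choice is Y. Borrowing a value of 0.1 from a weakly alkaline persulfate procedure gives 47.5 nmol. Yet yield depends on the reagent, most likely on its reserve of base. In 0.05 M potassium persulfate and 0.5 M sodium hydroxide, the dried compound is oxidized almost entirely, with no prior irradiation. Setting Y to 1 lowers the limit to 4.75 nmol.

To work at this limit, autoclave the dry standard with about 1 mL of that solution in a sealed, previously combusted vial for 55 minutes at 120°C. Verify Y as (nitrate − blank)/(4 × pigment), with all amounts in moles. Recrystallize the persulfate and use solvent sparingly, because an unnecessary ultraviolet step brings additional solvent nitrogen and raises B.

This expectation rests on limited work with pure standards. Geological extracts should still be irradiated until paired portions, treated and untreated, agree in recovery and isotopic composition.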